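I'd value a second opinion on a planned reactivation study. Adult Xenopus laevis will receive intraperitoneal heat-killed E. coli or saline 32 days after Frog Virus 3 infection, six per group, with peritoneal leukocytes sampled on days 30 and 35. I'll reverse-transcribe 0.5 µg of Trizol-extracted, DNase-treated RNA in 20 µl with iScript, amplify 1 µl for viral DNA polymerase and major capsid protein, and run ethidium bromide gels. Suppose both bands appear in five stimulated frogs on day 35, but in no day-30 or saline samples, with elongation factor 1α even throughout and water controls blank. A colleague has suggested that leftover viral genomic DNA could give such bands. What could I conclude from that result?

If this result misled me despite clean controls, where would the error have entered? Your colleague has identified the unobserved step. Frog Virus 3 genes lack introns, so genomic DNA and cDNA give identical bands, and neither water nor elongation factor 1α reveals incomplete DNase digestion.

How much DNA would that take? Each PCR receives 25 ng of RNA, roughly the yield of several thousand to tens of thousands of leukocytes. Trizol followed by DNase should, as a rough estimate, reduce DNA a thousandfold or more, and carriers a month after infection should have few genomes to begin with. The identically processed day-30 and saline samples also argue against routine carryover. I would need a much larger genome load specifically in stimulated frogs, which would itself point towards renewed replication.

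I also wonder whether inflammation simply recruits infected macrophages. That could enrich viral templates, but silent genomes would still have to survive both purification steps. Recruitment of cells already transcribing elsewhere is harder to exclude, so I would avoid claiming exactly where expression resumed.

I would conclude that bacterial stimulation restored detectable viral transcription in peritoneal leukocytes in five of six frogs, supporting reactivation of persistent infection, including late capsid gene expression. Leftover DNA is an unlikely explanation, and running the positive RNAs without reverse transcriptase would settle it cheaply. I expect those lanes to be blank. The bands alone would not establish production of infectious virus.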